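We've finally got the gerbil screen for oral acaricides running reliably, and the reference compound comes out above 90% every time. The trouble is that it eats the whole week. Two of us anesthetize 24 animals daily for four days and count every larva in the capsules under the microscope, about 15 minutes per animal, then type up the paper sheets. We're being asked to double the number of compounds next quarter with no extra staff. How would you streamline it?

I'd replace the daily counts with one endpoint count, provided the capsules retain the larvae. That cuts 96 anesthetized counts to 24.

1. Recalculate past runs using only day 4, and check that you'd pick the same hits.
2. Load a known number of larvae, and keep brief daily capsule and welfare checks without anesthesia.
3. On day 4, empty each capsule, including attached larvae, and score live engorged larvae against vehicle controls.
4. Photograph the dishes for counting in Fiji, and enter viability directly into a spreadsheet.
5. Confirm agreement with the old method in one run, including a partly effective dose, because your strong reference could hide lost sensitivity. If your old score subtracts attached counts between days, it can miss feeders and overstate efficacy, so trust the recovered engorged larvae where they disagree.

Then stagger two cohorts a week, saving daily counts for hits where speed of kill matters.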